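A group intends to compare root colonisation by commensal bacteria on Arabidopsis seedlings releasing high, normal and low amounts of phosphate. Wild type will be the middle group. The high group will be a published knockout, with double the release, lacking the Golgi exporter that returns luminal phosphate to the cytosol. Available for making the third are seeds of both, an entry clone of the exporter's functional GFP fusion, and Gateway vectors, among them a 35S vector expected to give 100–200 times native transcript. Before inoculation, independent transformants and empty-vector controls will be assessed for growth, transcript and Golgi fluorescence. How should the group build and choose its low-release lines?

Overexpression gives the opposite of a knockout when the protein limits the process and extra copies work in the right place. The doubled release in the knockout shows that the exporter is needed to recover phosphate, but not that its abundance limits recovery in wild type. If the native protein already retrieves most of the available luminal phosphate, the remaining release may come through other routes, and more exporter will do little.

The size of the increase matters too. The 35S promoter is most predictable with products that a cell can tolerate in excess. This is a membrane protein that must fold in the endoplasmic reticulum and be retained in a small compartment. At 100 to 200 times native transcript, it risks accumulating in other membranes or disturbing Golgi function and secretion. Release could then stay the same or even rise, leaving the supposed low group on the wrong side of wild type.

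None of the planned assessments would settle this. The fusion is known to function, so the tag is of little concern, and empty-vector controls cover transformation and selection. However, a line can grow normally, make abundant transcript and show fluorescent Golgi without releasing less phosphate. Choosing the brightest plants might even favour the most disturbed ones.

The group should put the fusion into wild type under its native promoter or a moderate constitutive one, aiming for independent lines that span modest increases in expression. It should then choose among healthy lines with Golgi fluorescence by directly measuring phosphate release per unit root mass, using sterile seedlings in the colonisation conditions alongside wild type, empty-vector controls and the knockout. If two or more independent lines reproducibly release less than wild type, those become the low group. If none does, it should drop that group and compare wild type with the knockout, since transcript level alone cannot justify calling a line low-release.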